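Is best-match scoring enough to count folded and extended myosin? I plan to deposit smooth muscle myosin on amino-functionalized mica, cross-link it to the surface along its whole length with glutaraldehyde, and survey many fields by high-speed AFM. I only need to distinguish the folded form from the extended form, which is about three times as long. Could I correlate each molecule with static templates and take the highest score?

Yes, take the highest-scoring template. That approach runs into trouble when a molecule moves while the AFM collects successive lines, so that one frame combines several poses. In simulated images of a membrane protein complex, such motion cuts exact-state accuracy by more than half. Your myosin is cross-linked to the surface from end to end, so every line records the same pose, and a threefold difference in length is easily resolved. Correlate the frames with your folded and extended templates, and report the fraction in each class.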